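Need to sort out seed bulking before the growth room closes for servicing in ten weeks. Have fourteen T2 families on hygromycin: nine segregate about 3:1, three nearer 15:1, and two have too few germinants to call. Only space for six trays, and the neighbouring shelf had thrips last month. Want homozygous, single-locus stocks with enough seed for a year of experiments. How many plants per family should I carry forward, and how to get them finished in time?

Carry twelve resistant plants from each of the nine 3:1 families. A third should be homozygous, giving a 99% chance of at least one per family. Drop the 15:1 families, which probably have two loci, and shelve the uncertain pair. Assuming Arabidopsis Col-0, ten weeks is tight but workable, because only the harvest must beat the closure.

1. Transplant now from your selection plates, if they're still healthy. At 18 pots per tray, 108 plants fill six trays. If space is tighter, eight per family still gives 96%.
2. Grow at 22°C with at least 16 hours of light, feed regularly and sleeve each plant at bolting. Don't cut back the main stem, as that delays harvest.
3. Put up blue sticky traps and introduce Neoseiulus cucumeris now. Tap flowers over white paper weekly to check for thrips.
4. Stop watering around week eight and harvest plants individually in week nine or ten. Stragglers with yellowing siliques can finish in paper bags.
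5. Dry the seed for two weeks, stratify for three days and plate 60 to 100 per plant on hygromycin, alongside wild type. Keep fully resistant batches, and check that segregating siblings still give 3:1.

Each healthy plant should yield a few thousand seeds, usually enough for a year. Keep at least three independent lines with confirmed T3 expression, since silencing can appear then.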